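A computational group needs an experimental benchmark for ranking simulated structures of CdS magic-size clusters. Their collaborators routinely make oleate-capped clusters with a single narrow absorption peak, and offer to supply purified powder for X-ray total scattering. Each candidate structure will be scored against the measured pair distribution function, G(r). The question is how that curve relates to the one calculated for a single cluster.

Everything in the capillary scatters, so approximately G = aG₃₁₁ + bG₃₂₂ + cG(dots), where the weights are the scattering fractions of the two isomers and ordinary quantum dots.

Beyond the cluster diameter, only dots give sharp peaks, so nonzero c favors oversized models. Purifying oleate clusters can raise c. Therefore, synthesize with phenylacetate, which seems to withstand purification.

Next, a and b depend on temperature even in powder: 15 °C favors 311 nm, and 50 °C favors 322 nm. Therefore, control temperature from drying through storage and exposure.

Since laboratories report mixed findings, confirm unchanged absorption after workup and after scattering.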